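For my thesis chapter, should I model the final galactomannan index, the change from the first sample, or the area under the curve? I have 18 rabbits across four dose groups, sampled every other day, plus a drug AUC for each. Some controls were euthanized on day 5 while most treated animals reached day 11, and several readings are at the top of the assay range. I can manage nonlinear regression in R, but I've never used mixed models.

I'd use the area under the galactomannan curve, restricted to the period all the animals share, which here means up to day 5 or the last common sample before it. Final values and changes from baseline would compare day 5 controls with day 11 treated animals, and the full area would make early deaths look like good responses. You don't need mixed models for this.

1. Deal with the ceiling first. If you have serum, rerun the high samples diluted in negative serum, starting at 1:10. Otherwise, set them to the upper limit, mark them on the plots, and explain that this probably understates the drug effect and can shift the potency estimate.
2. If any rabbit is high from its first sample, check its pre-inoculation serum. Some are persistently positive without infection, which mimics treatment failure, and subtracting the baseline won't reliably fix it. Exclude galactomannan data only for those positive before inoculation, using one cutoff (usually 0.5) blind to dose. Report exclusions by group and show the fit both ways.
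3. Calculate each rabbit's area by the trapezoidal rule and divide by the window length, giving an average index that is easy to interpret.
4. Plot that against drug AUC, with controls at zero, and fit E = E0 - Emax * AUC / (EC50 + AUC) using nls or minpack.lm::nlsLM. Start E0 at the control mean, Emax at the observed drop, and EC50 at the median treated AUC. Leave out the Hill coefficient, since 18 animals are unlikely to support it.
5. Report profile or bootstrap confidence intervals. If the response never levels off, EC50 will be poorly defined, so use a simple regression and say so.
6. Check whether the conclusion holds after adjusting for the starting index and after omitting each rabbit in turn.

The main weakness is that galactomannan can lag behind treatment, so the groups may only separate after day 5. Plot every rabbit's full profile with euthanasia marked, and add a secondary analysis through day 11 in treated animals, noting that it includes only survivors. Avoid carrying the controls' last values forward.

If most of the separation is late, or many readings remain capped, a mixed model with censoring is worth a statistician's help. It would use every sample, although euthanasia for worsening disease could still bias it.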